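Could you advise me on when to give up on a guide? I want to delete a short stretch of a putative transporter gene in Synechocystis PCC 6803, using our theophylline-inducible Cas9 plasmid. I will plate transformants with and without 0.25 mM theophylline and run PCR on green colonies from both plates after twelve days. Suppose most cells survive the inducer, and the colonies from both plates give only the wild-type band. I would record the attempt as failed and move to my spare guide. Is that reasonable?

Yes, that would be failed editing. High survival misleads when cells have been edited before they meet the inducer. This happens at nblA in Synechocystis, where editing starts without theophylline and most cells survive induction fully edited. That is why a guide that kills poorly deserves a comparison of genotypes before it is discarded.

Your plan already includes that comparison. Finding only wild type without theophylline excludes early editing as the explanation for survival, and finding only wild type with it shows that induction did not deliver the deletion either.

Put the spare guide, weakly expressed, on an RSF1010 plasmid with your repair template. Use the default cassette of untagged Cas9 behind Ptrc, its full leader and riboswitch B. It is more versatile than tagged Cas9, which falls short on harder edits, although a site can still yield nothing. Select without inducer, plate fresh colonies on 0.25 mM theophylline, and check green, unbleached colonies by PCR after 10–14 days. With the bands you describe, retire the first guide and go on to the second.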